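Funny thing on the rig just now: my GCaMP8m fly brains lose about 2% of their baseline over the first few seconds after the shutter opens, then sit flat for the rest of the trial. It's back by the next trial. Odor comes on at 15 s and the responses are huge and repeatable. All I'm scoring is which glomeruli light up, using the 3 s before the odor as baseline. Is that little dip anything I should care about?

No, you can carry on as you are. A small, quick drop that levels off and recovers in the dark is most likely reversible photoswitching, in which blue light pushes a little of the GCaMP into a dim state. Ordinary bleaching wouldn't normally recover so completely between trials. The LED settling or a brief neural response to the light could look similar, but neither would change your scoring.

Your baseline runs from 12 to 15 s, well after the signal has flattened, so the baseline and the odor response are measured under the same conditions. A 2% shift is also far too small to change which glomeruli you call active with responses that large.

Keep the shutter open continuously from the start of the trial through the response, and keep those first few seconds out of F0. It is worth checking that your software doesn't default to the opening frames when it makes dF/F maps, because that would leave quiet glomeruli looking slightly inhibited. For the same reason, don't fit a bleaching correction through the dip.

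If you later shorten the trials, leave enough time for the trace to settle before the baseline window begins. You would only need to look again if the decline started running into that window or resting brightness fell from trial to trial, and then I'd turn the excitation down.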